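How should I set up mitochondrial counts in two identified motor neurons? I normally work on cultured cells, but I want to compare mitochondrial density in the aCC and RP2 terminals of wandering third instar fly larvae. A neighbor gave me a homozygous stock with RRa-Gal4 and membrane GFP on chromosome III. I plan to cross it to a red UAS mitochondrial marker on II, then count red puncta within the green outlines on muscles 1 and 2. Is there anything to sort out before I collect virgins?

Change the cross so that both parents supply the driver-GFP chromosome, which I will call D. Your current offspring would inherit one copy, and by third instar that generally shows only aCC, on muscle 1. Two copies add RP2, with labeling on muscles 2, 9 and 10. You could otherwise have no outline for half of your comparison.

1. Use double balancers to build mito/mito; D/D.
2. Cross this to D/D and dissect the mito/+; D/D offspring. If a parent is still balanced, sort larvae using Tubby or a fluorescent balancer.
3. Measure both neurons in that same genotype, counting only puncta in boutons you can trace to each cell. Other neurons also innervate these muscles.

The dosage effect rests on qualitative images of one stock, and labs report mixed results, so run a pilot at your own stage and temperature. Stain for GFP and HRP, look for RP2 posterior to aCC in the nerve cord, and tally how often each muscle has labeled terminals. Check the red marker too, since different reporters can behave differently.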